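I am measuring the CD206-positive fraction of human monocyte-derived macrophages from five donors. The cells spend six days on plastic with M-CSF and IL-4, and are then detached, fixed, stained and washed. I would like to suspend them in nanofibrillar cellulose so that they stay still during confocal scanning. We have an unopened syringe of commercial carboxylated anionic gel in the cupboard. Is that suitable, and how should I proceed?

Your carboxylated gel is suitable. The type of charged group matters when living monocytes spend days in cellulose and the gel itself must induce CD206 without cytokines. In that setting, phosphorylated fibrils give roughly twice the positive fraction of carboxylated ones. Your cells are fixed before they touch the gel, so their expression is already set and the cellulose only holds them in place.

Follow the supplier's dilution instructions, using PBS, and choose the lowest concentration that stops the cells drifting. Fold in the stained cells gently to avoid bubbles, transfer the mixture to a glass-bottomed dish, and let any movement stop before scanning. Keep the samples dark and image them promptly.

Use a gel-only sample to check background, and embed unstained cells to measure autofluorescence. Set the positive threshold with suitable staining controls, and include unstimulated cells from each donor. Hold the laser power, gain and imaging depth constant across samples. Then report the positive fraction and fluorescence intensity donor by donor, as you normally would.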